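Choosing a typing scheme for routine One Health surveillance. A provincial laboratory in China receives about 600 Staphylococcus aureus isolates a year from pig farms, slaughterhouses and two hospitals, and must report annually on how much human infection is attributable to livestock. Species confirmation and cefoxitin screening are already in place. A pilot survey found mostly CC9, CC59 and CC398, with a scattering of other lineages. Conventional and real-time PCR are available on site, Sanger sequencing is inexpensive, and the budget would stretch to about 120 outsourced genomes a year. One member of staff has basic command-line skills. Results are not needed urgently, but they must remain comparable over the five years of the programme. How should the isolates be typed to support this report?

I would spa type every isolate, add a small PCR panel, and spend the genomes mainly on CC398. Lineage does most of the attribution for the other two groups, since CC9 in China is largely pig associated and CC59 human associated, whereas CC398 contains both kinds.

Sequence spa in both directions, assign types with the Ridom nomenclature, and use MLST for unfamiliar ones. Run PCR for mecA, PVL and scn, with nuc as the amplification control. Absence of scn supports an animal origin, although it does not prove one. Include MSSA throughout, and count one isolate per patient episode.

Allocate roughly 60 genomes to human CC398 and CC9, 40 to the same lineages from farms and slaughterhouses, and 20 to discordant isolates and a random check of the rest. If there are too many, sample randomly within groups and weight the estimates accordingly. Illumina 150 bp paired reads at 50 to 100-fold coverage are ample. Your colleague can run Snippy, Gubbins and IQ-TREE through Galaxy, including public Chinese animal and human genomes and international references for context.

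The tet(M)/scn and canonical SNP assays for CC398 are cheaper, but target the classic livestock clade of Europe and North America. China also has a separate animal-adapted clade that types as human by those SNPs, so relying on them would undercount livestock-derived infection. Recognise it by clustering with Chinese animal isolates, supported by missing immune evasion genes and often tet(L) rather than tet(M). Its share varies or is unknown locally, so check any PCR shortcut against your first year's tree. If sequencing prices fall, genomes for all human isolates would be the best upgrade.

Fix the definitions at the outset, counting an infection as probably livestock derived when its isolate falls within a pig-associated clade, including either CC398 livestock clade. Report livestock, human and unresolved proportions with confidence intervals, using all human infection isolates as the denominator and excluding carriage. Ask the hospitals to record pig and raw pork contact now, because typing shows ancestry rather than route. Keep sampling and software versions constant, store isolates at minus 80 °C, and retain raw reads so that all five years can be reanalysed together.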